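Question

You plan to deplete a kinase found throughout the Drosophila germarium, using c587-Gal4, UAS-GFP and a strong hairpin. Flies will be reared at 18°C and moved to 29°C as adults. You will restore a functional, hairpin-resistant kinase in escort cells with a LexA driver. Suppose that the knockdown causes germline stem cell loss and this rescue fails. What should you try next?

Model answer

The rescue is aimed at a territory defined by what can be seen. When visibility requires more than activity does, blank regions can conceal real positives. In human fibroblasts, for instance, staining shows the copper pump ATP7A mainly when it is concentrated in the Golgi, so a normal amount, dispersed, looks like none.

Here a cell might have enough Gal4 to silence the kinase but too little to glow. The rescue would then cover only part of the damage, and its failure could be misread as an off-target effect.

Indeed, c587 RNAi depletes protein in cap cells without visible GFP, probably through such weak activity, and cool rearing does not prevent it. Early follicle cells are affected too. Next, stain for the kinase on the same temperature schedule, comparing cap cells with control cap cells. If they are depleted, restore it in cap cells alone and together with escort cells, verifying each rescue by staining.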